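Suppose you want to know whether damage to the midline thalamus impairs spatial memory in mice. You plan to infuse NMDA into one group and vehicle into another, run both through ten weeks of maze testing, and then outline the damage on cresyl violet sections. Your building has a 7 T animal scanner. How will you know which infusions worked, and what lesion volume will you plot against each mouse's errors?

Your plan has two weaknesses. You discover failed infusions ten weeks too late, and you may badly underestimate the lesions that worked.

In the rat midline thalamus at 7 T, NMDA produces a bright T2 signal that separates successes from failures one hour after surgery. Vehicle leaves only a trace. That brightness is transient oedema, which can reach surviving tissue, and it averages about five times the final volume, too variably for any correction factor. Cresyl violet traced at low magnification gives about half the volume found with the neuronal marker NeuN, and reads smaller after months than after two weeks. Expect something similar in mice, but findings differ between labs, and your signal might arrive later.

So begin with a check. Scan your first few NMDA and vehicle mice at one and 24 hours. A starting sequence is T2-weighted turbo-RARE, with TR 2000 ms, effective TE 48 ms and 0.3 mm slices. Outline the brightness, add the areas and multiply by slice spacing.

At your planned survival time, cut 40 µm sections and block them. Incubate in anti-NeuN, starting at 1:2000 for 18 hours at room temperature, then in biotinylated secondary at 1:500 for one hour, and develop with peroxidase. If your primary was raised in mouse, block endogenous mouse immunoglobulin too. Outline the NeuN-free zone on every fourth section and multiply the summed areas by 0.16 mm. Sample more densely if the coefficient of error exceeds 7%.

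Trace adjacent cresyl violet sections as well, working blind with both stains. Where they disagree, confirm neuronal loss at high magnification. If they agree, cresyl violet will do.

Finally, choose a scan cutoff and test it in new mice. If neither scan distinguishes lesioned from unlesioned animals, rely on histology. Otherwise, screen before the maze with your tested cutoff, and plot errors against NeuN volume.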